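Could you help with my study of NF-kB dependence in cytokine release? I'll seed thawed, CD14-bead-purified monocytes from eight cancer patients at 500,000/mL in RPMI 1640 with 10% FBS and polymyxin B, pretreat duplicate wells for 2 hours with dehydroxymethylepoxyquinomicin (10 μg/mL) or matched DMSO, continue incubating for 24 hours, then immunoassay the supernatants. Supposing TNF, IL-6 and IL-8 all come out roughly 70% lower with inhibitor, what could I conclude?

Your immunoassay measures cytokine accumulated in the well, which depends on how many cells are alive, how long they survive and how much each secretes. If NF-kB had no direct role in secretion but the compound killed most of the monocytes early, TNF, IL-6 and IL-8 would all fall by a similar proportion. True pathway inhibition could also lower all three, so none serves as an independent check.

Toxicity could plausibly be large enough to matter. Your dose is about 38 μM of a thiol-reactive epoxide, applied for 26 hours to cells already stressed by thawing. Monocytes readily undergo apoptosis in culture and rely partly on NF-kB to survive, so even on-target inhibition could kill them. Explaining the whole result would require early loss of roughly 70% of the secreting cells, but losing 40% early would already turn your apparent 70% inhibition into 50% per surviving cell. Matched DMSO controls only for the solvent.

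There is also the question of what drives the release. With no added stimulus and polymyxin B limiting endotoxin effects, it may partly reflect thawing, selection and adherence. Both arms share those steps, so the comparison holds, but the baseline cannot be attributed to cancer.

You could conclude that the compound lowers cytokine accumulation by about 70%, but whether that reflects NF-kB-dependent production or cell loss cannot be judged without a test. Measure absolute live-cell numbers, including adherent and floating cells, with annexin V and a dead-cell dye at about 6 and 24 hours. Titrate from roughly 1 to 10 μg/mL, collect early supernatants and confirm reduced nuclear p65. If cytokines and p65 fall while live-cell numbers hold, NF-kB dependence is well supported.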